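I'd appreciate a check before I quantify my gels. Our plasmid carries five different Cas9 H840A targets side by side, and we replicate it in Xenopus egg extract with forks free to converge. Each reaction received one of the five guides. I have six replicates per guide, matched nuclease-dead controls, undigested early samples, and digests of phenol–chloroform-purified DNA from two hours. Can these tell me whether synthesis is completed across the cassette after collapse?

Compare each reaction's cassette signal with the amount its unbroken daughters would supply without any repair. Your existing samples are suitable for this.

Adjacent targets become a concern when nickase occupies them together. Five in tandem can suppress repair synthesis, probably because the protein lingers on the DNA. Your targets differ and each tube received one guide, so each plasmid was targeted at just one site. There is no reason to rebuild the construct or change the nick source.

Run the ordinary analysis. From the early lanes, calculate the collapsed fraction as f = 2L/(L + C), with L and C being the linear and circular monomer signals. In the digests, divide the cassette fragment by an untargeted control fragment, then by the same ratio for nuclease-dead Cas9. Test whether that value exceeds 1 − f/2, adjusted for replication efficiency. For instance, if a fifth of the plasmids collapse, the value to beat is 0.90.

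Report each guide separately with a confidence interval, as single-site measurements are variable. A consistent excess over baseline supports completed synthesis.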